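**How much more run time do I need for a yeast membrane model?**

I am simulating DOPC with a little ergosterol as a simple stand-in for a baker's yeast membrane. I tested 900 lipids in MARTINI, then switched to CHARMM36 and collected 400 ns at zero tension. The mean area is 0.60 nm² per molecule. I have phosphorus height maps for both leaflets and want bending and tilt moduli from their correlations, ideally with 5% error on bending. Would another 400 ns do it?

**Best answer**

Check the width before buying more time, because you probably need about twice as many lipids.

Your analysis works at wavevectors below qd, where the leaflets stop undulating as one sheet. That limit does not transfer between force fields. DPPC has qd near 1.1 nm⁻¹ in MARTINI but only 0.82 nm⁻¹ in CHARMM36, and the number of lipids needed goes as 1/qd². Extra frames improve the points you have, but only a wider box adds points inside the window.

1. Choose a provisional all-atom qd. Lacking anything better, take 0.82 nm⁻¹ and accept only q < 0.9qd, which is 0.74 nm⁻¹.
2. Work out what your box allows. Its side is √(900 × 0.60/2), so L = 16.4 nm. Integer pairs in q = (2π/L)√(i² + j²) give 0.38, 0.54, 0.76 and 0.86 nm⁻¹. All four pass a MARTINI DPPC cutoff of 0.99, but only two pass yours. You need more than three.
3. Rebuild at about 24 nm. That means roughly 1,800 lipids for DPPC, or 1,900 at your area.
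4. Sample generously. The longest waves are far slower in atomistic models, so expect something like a microsecond or beyond for your target.
5. Fourier transform the two height maps and calculate C(q) = Re⟨h₊h₋*⟩. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], letting qd float with the bending modulus κ and tilt modulus κθ.
6. Redraw the window using that qd. If fewer than four magnitudes survive, go bigger.
7. Judge uncertainty from equivalent wavevectors and from different fitting ranges. Watch for κθ trading against qd, especially if qd is near √(κθ/κ).

The evidence behind these sizes is narrow and covers only DPPC. Sterols can shift qd considerably, with high cholesterol content raising it in MARTINI, so let step 6 decide for your mixture. Also, matching your MARTINI moduli would not demonstrate convergence, since the models have different elastic constants.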